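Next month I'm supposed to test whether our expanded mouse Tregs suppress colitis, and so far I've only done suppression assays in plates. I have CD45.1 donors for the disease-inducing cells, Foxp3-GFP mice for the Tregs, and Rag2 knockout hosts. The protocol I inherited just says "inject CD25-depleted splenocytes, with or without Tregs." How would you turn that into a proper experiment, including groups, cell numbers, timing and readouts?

I'd replace the splenocytes with sorted naive CD4 cells, because CD25 depletion leaves Foxp3+ cells and B cells that, in a large graft, can rebuild regulation and protect your positive controls. If you keep the splenocytes, pilot about 2 × 10^7 per host (3 million CD4 cells) with histology at week four, since doubling that dose can prevent colitis. With sorted cells, run it as follows.

1. Give each host 4 × 10^5 CD45.1 CD4+CD25-negative CD45RB-high cells intraperitoneally in 200 µL PBS. Budget one donor per two or three hosts.
2. Compare naive cells alone, with 2 × 10^5 expanded Tregs, and with 2 × 10^5 fresh Tregs as your benchmark. Use eight to ten sex-matched hosts per group, mixed across cages, plus a few PBS controls. Add 5 × 10^4 Treg groups to compare potency.
3. Confirm the Tregs are CD45.2, remove expansion beads, and re-sort if GFP purity is below about 90%. Coinject on day zero. Dosing at weeks three to four tests treatment instead, but establish prevention first.
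4. Record weight and stools twice weekly, then daily once signs appear, usually at weeks three to five. Finish around week eight, or earlier at your approved humane endpoint.
5. Make blinded colon histology the primary readout. Add colon weight-to-length ratio, CD45.1 cell counts, IFN-γ and IL-17A, and GFP retention in CD45.2 T cells, which reveals Treg instability.

Check now that the model works in your room, since very clean hosts may barely get sick. Without a sorter, use a magnetic naive CD4 kit.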